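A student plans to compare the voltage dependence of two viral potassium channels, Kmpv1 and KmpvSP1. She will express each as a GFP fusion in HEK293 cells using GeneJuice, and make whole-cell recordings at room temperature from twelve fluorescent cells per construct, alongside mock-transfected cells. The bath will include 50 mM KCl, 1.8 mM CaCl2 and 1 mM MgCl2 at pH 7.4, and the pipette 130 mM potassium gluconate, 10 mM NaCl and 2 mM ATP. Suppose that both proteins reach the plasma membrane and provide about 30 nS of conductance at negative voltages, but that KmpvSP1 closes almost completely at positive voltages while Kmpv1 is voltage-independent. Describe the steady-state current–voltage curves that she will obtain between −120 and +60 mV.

I start with the potassium gradient. With 50 mM outside and 130 mM inside, the reversal potential is about −24 mV. A conductance of 30 nS then gives about −2.9 nA at −120 mV and, if it stays open, +2.5 nA at +60 mV.

Could the cells' own channels obscure that? HEK293 cells have outward potassium currents, typically a few hundred picoamperes at +60 mV. They would need to approach a couple of nanoamperes to make KmpvSP1 resemble Kmpv1. I expect only a modest outward remainder, which the mock-transfected cells will measure.

Next I consider whether the reagents could impose rectification. GeneJuice contains a polyamine, but it is washed away before recording. Cellular polyamines and magnesium are diluted by the pipette solution, and ATP binds magnesium. The bath calcium and magnesium are at ordinary levels, and I see no reason for them to block strongly. Any serious effect of GFP on trafficking or gating is already excluded by the supposed behaviour.

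That leaves the pipette. Gluconate creates a junction potential of roughly 10 to 15 mV, which would move the apparent reversal to around −10 to −15 mV if uncorrected. An uncompensated series resistance of 5 MΩ would lower the apparent slope by about 13%. Both deserve correction, but neither creates or removes strong rectification.

I therefore expect Kmpv1 to give an approximately straight line, running from about −2.9 nA at −120 mV through zero near −24 mV to about +2.5 nA at +60 mV. KmpvSP1 should follow much the same inward limb and reverse at about the same voltage, then flatten, perhaps after a small outward hump, to near the mock-cell level at positive voltages. She should see a clear contrast between an ohmic channel and an inward rectifier.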